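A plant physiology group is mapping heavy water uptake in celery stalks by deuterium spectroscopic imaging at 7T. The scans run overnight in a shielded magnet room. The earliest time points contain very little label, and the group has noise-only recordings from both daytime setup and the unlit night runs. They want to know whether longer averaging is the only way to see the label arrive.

Most people would first compare the lit and unlit recordings. To see why that falls short, recall that independent noise variances add. Let B be the background variance, D the contribution from lighting electronics that stay energised, and L the change when the lamps shine.

With the lamps on, the variance is B + D + L. With the switch off, it is B + D. Subtraction gives L, and D cancels however large it is. Isolating the lighting breaker leaves B alone, making it the proper reference.

The unlit room's ratio of standard deviations is therefore R = √((B + D)/B). It retains 1/R of the SNR. Since SNR grows as the square root of averaging, compensation takes R² times as long.

Have facilities identify the breaker, perhaps in the technical room, and approve switching it with safety systems unaffected. Record all three states repeatedly with a phantom loaded, the door closed, transmission off, and gain and bandwidth fixed. Experience from one site cannot predict D elsewhere. If isolation is repeatably quieter, use it for scans and calibrations alike.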